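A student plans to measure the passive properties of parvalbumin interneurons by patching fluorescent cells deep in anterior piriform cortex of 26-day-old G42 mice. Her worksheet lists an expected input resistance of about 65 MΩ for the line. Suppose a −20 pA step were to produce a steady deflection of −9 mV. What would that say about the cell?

Input resistance is R = ΔV/I, so 9 mV divided by 20 pA gives 450 MΩ. That is seven times the worksheet's neocortical value, but ordinary for young piriform G42 cells, which also have broad spikes and adapt strongly.

Any such reading depends on the preparation and on which cells the label selects locally. Comparing it with a published number changes both at once. Recording two regions in the same slices holds animal, age and technique constant, leaving the regional difference.

She should therefore measure resistance, spike width and maximum rate in about five labeled cells each from piriform and neocortex. A shared departure from published values implicates technique, age or the line. Agreement in both permits borrowing. A departure confined to piriform calls for her own values and a parvalbumin stain, since resistance cannot establish identity.

Finally, both samples contain only cells that the reporter selects, so even agreement cannot show that they represent the class. She should report them as G42 cells and compare their density and firing with local PV-Cre cells before generalizing.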